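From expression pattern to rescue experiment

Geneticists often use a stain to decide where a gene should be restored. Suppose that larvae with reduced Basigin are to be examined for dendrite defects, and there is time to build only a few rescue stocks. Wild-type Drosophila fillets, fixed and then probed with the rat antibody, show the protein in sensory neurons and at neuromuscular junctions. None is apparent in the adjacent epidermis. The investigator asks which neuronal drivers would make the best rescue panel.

Whether Basigin is visible in the epidermis depends on when the antibody meets it. Antibody supplied before fixation reveals the protein there, whereas antibody supplied afterward can miss it entirely. Neurons and neuromuscular junctions stain well after fixation, which makes them deceptive controls. A purely neuronal rescue panel would overlook a Basigin-bearing tissue in direct contact with the dendrites.

The expression survey should therefore be repeated before any stocks are built. Dissect a larva and, leaving it unfixed, cover it with primary for 15 minutes at room temperature. A 1:100 dilution in plain saline is the starting point, since detergent would damage the membranes. Wash with three changes of PBS, allowing 3 minutes per change. Without delay, fix in 4% paraformaldehyde on a gentle shaker for 18 minutes, also at room temperature.

Detergent enters only at the ensuing wash, permeabilization and block. Choose Tween-20, reportedly necessary for the rat antibody, at an initial and unoptimized 0.3%. This is a separate requirement and cannot replace the live incubation. Add anti-HRP to identify dendrites and anti-Coracle to identify septate junctions and enclosed branches. Finish with secondaries, washes and mounting, keeping Triton X-100 out of every solution.

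View parallel fixed-first and no-primary preparations with the same settings, and refine the dilution on epidermal cells. Their borders should appear, together with portions of dendrites that also carry Coracle.

Such images are qualitative, omit intracellular protein, and rely on an approach established for just one antibody. Compare them with independent GFP traps to guard against clustering on live cells. Label beside a dendrite may belong to either cell, although tagged Basigin made only by epidermis also follows dendrites. Epidermal knockdown offers a further specificity test.

Once the pattern is confirmed, the panel should include an epidermal driver as well as a neuronal one. Rescue can then test where the protein acts.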